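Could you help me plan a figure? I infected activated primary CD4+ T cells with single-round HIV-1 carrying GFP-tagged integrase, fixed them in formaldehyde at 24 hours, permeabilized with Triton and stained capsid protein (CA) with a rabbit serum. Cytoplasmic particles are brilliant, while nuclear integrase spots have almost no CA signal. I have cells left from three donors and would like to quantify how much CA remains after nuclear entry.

Repeat the stain first. Host CPSF6 coats nuclear capsids and blocks even polyclonal sera, which mimics uncoating. Your cytoplasmic particles need no unmasking, so they cannot validate it.

1. At 22 hours, give live cells 15 µM PF74, which displaces CPSF6, or DMSO, for 2 hours at 37°C.
2. Attach them to coated glass with drug present, fix in 4% formaldehyde for 15 minutes, and wash.
3. Extract in ice-cold methanol for 10 minutes, wash in PBS, block and stain.
4. Segment GFP spots in 3D and divide their mean CA intensities by the average for glass-bound virions in the DMSO sample.

Your cells, like SupT1, need both treatments, although either suffices in HeLa-derived cells. Pilot neither, each and both, confirming that GFP survives. Repeat that pilot for any other cell type, including macrophages.

PF74 can open capsids, expose viral DNA and move complexes out of speckles, so assess those properties without it and use the shortest pulse that works. Labs disagree on whether it eliminates nuclear spots, so compare counts per nucleus with DMSO.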